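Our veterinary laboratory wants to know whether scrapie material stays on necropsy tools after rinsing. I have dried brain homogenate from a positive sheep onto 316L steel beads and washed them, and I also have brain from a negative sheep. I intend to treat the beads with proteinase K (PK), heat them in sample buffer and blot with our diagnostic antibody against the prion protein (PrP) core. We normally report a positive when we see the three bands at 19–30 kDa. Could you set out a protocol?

Change your scoring rule first. Disease-associated PrP digested while dried on steel can survive as weaker bands at the undigested position, roughly 25–35 kDa, without dropping the usual 6–8 kDa. Your diagnostic rule would call such beads negative. Judge them by whether signal persists on scrapie beads while vanishing from matched negative beads.

1. Coat beads with the negative brain, drying and washing them exactly as you did the scrapie beads.
2. Set up both bead types and both free homogenates, each with and without PK.
3. Begin with 25 µg/mL PK for 30 minutes at 37°C, shaking to keep the beads suspended.
4. Add reducing sample buffer straight to the digest so that released fragments are kept. Heat at 95°C for 10 minutes.
5. Load supernatant from equal amounts of beads, handling it as infectious.
6. Probe with your core antibody and examine both the full-length and truncated regions.

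Read the controls first. Both bead types must show PrP without PK, with enough on the negative beads for its loss to be convincing. PK must clear the negative beads and negative homogenate, and must give the usual shifted core in scrapie homogenate. If the negative beads keep any signal, titrate PK until they clear. Their clearance is what shows that sticking to steel does not by itself protect normal PrP.

Once those controls pass, score any PrP remaining on digested scrapie beads as resistant, whether or not it has moved. Expect some fading, but impose no intensity ratio.

Evidence for unshifted survival is qualitative and limited to one mouse-adapted strain, so let these lanes establish what sheep material does. You can confirm seeding activity by adding beads to a real-time quaking-induced conversion assay, at the largest load that leaves uninfected controls negative. Claiming that rinsing removes infectivity would require a bioassay.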